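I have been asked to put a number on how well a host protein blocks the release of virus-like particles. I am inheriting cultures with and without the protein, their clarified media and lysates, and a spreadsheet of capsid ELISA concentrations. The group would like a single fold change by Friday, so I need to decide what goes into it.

I should base the number on pelleted capsid. Where release is blocked, most antigen in the medium may lie outside particles, shrinking a roughly 20–40-fold particle difference to just 5–8-fold. The spreadsheet thus gives me a likely floor. Not everyone finds this discrepancy, so I will look for it here by spinning matched volumes (23,000 g, three hours) and comparing the share that pellets in each condition. Once pellet and supernatant add back to the input, I will divide permissive by restricted pellet antigen, allowing for Gag expression.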